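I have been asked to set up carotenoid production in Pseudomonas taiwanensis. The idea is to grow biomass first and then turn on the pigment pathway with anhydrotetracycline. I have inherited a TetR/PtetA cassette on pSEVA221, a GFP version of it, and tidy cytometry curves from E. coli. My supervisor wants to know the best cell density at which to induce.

The whole schedule assumes an off state, and I have only seen one in E. coli. In EM42-derived P. putida, this cassette and backbone can give about 1-fold induction because expression is already near maximum. Low copy number therefore offers me no guarantee. That evidence is narrow, other Tet cassettes work there even under the same name, and my species is different. I need my own measurement.

I will put the GFP plasmid and empty vector separately into both P. taiwanensis and E. coli. Each culture gets either no inducer or 0.5 µM, with cytometry at zero, one and two hours. Then I will take medians and work out (induced − empty)/(uninduced − empty). If I set my negative gate on untreated reporter cells, I could mistake always on for never on.

Separate peaks will justify testing doses and induction densities. If both peaks are bright and the ratio is about one, I will change or retune the regulator first, since the cells would otherwise express the pathway throughout growth.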